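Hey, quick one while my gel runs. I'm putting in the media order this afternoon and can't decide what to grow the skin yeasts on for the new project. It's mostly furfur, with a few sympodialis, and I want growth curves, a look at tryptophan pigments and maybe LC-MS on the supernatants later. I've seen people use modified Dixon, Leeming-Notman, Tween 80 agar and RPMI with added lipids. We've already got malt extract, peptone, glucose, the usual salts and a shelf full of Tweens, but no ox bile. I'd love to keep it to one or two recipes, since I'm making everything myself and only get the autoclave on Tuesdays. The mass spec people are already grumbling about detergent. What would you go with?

I'd go with modified Dixon for stocks and routine growth curves, plus a peptone-free version with tryptophan for pigments and LC-MS. Order desiccated ox bile and L-tryptophan, along with oleic acid, glycerol and agar if you're short. The bile is worth buying because Dixon reliably supports both species.

Per litre, Dixon takes 36 g malt extract, 6 g peptone, 20 g ox bile, 10 ml Tween 40, 2 ml glycerol and 2 ml oleic acid, at pH 6, with 15 g agar for plates. Grow at 30 to 32 °C. The broth can be cloudy, so wash cells before reading OD and check one curve against colony counts.

For pigment plates, use 36 g malt extract, 10 g ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. Plain Tween 80 agar can make a capable furfur strain look weak at low tryptophan doses, possibly because it has no added sulfur. Add filter-sterilised tryptophan after autoclaving, trying 0, 0.1, 0.25 and 0.5 g/L. Its stock only dissolves to about 10 g/L, so leave room for that volume. Omit peptone and wash the inoculum, since other nitrogen sources suppress pigment. Score on days 4 and 8 against tryptophan-free and uninoculated plates, as the base is already coloured. Expect furfur to brown and sympodialis to do much less, but check that it grows. Before calling a furfur strain a low producer, retest it on a glucose, salts and lipid medium containing sulfate.

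For LC-MS, drop the agar and pilot lower Tween levels, say 0.1 and 0.5%. Tween and bile acids can follow indoles into ethyl acetate and through simple C18 cleanup, so show the facility an extracted medium blank first. If they object, transfer washed Dixon-grown cells into phosphate buffer with tryptophan and a little glucose and magnesium sulfate, without Tween. That gives cleaner samples, though you'll be measuring conversion by resting cells and should check the yield.

Leeming-Notman is better if you add fussier species such as restricta or globosa, and RPMI with lipids is mainly useful for susceptibility testing. You needn't buy either now.

Autoclave both bases on Tuesdays and refrigerate them, keeping the tryptophan dark and adding it as needed. Poured plates keep for a few weeks in bags. Freeze glycerol stocks at −80 °C straight away, because Malassezia survives poorly in the fridge.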